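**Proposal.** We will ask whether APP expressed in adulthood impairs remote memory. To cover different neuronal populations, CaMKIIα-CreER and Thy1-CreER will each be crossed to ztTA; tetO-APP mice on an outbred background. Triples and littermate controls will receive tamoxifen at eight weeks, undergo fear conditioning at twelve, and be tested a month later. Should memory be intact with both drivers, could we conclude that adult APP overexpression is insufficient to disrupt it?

**Review.** The two arms look like independent confirmation, but both pass through one intermediate whose performance with these partners is assumed. If a shared step fails, everything after it fails too, and the arms will agree whatever the biology.

That intermediate is ztTA. Changing the driver offers no protection against a failure between converter and responder, and two groups without added APP would make a persuasive but false case that APP spares memory.

The concern is concrete. With either proposed driver and tetO-APP, ztTA yields no detectable cortical transgene, even though it has the stronger promoter and outperforms ROSA-LNL-tTA on a reporter. The latter raises APP two- to threefold. This unexplained result may not hold in every colony, but it should determine the starting choice.

Please rewrite the aim around ROSA-LNL-tTA, and make behavioural work conditional on a pilot of each complete cross. Use about four mice per group, including untreated triples and nontransgenics, and harvest two weeks after induction. Demonstrate human APP with 6E10, measure the total with Y188, and restrict any negative conclusion to the level measured.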